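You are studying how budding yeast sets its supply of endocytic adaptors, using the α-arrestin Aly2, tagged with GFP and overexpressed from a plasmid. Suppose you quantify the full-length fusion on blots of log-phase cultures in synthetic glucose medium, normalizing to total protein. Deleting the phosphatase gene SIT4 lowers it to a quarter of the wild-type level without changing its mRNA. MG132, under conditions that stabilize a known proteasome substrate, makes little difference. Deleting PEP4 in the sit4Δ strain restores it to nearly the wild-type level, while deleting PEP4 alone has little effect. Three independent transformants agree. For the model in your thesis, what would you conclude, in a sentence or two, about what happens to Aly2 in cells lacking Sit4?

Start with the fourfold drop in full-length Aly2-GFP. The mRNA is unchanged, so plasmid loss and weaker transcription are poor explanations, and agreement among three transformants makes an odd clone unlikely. Faster turnover is the natural suspect, and the weak response to MG132 argues against the proteasome as the main exit.

Before assigning the loss to the vacuole, ask what else changes when you delete PEP4. You disable most vacuolar proteolysis, and with it a source of recycled amino acids. Sit4 belongs to the nutrient-sensing TORC1 network, and arrestins are heavily regulated by phosphorylation. Your two deletions could thus meet at the level of signaling, with the second removing whatever marks Aly2 for loss. That mechanism is conjecture, but it fits every number you have, including the small effect of deleting PEP4 alone.

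Direct digestion fits them too, so the amount of rescue cannot decide. You would need to see where the recovered protein sits, and whether cells with working proteases release GFP from it.

For now, write, “Without Sit4, overexpressed Aly2-GFP is lost by a Pep4-dependent process that is largely insensitive to proteasome inhibition. Pep4 may act indirectly, and where Aly2 is degraded remains unknown.” Before claiming more, image the double mutant for vacuolar versus cytoplasmic fluorescence, and look for free GFP on blots of the sit4Δ single mutant. I am confident in this limited statement.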